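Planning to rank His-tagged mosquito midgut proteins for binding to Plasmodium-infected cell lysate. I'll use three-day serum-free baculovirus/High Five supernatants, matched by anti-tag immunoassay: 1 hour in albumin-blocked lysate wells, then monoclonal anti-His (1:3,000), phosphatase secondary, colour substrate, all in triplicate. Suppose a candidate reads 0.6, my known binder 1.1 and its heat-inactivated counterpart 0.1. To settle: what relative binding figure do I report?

The colour measures phosphatase retained in the well, ideally through antibody attached to bound, tagged protein. Plasmodium histidine-rich proteins could also attract anti-His antibody, and lysate enzymes could hydrolyse the substrate. However, both would appear in the heat-inactivated control wells, which contain the same lysate and detection reagents. Together they therefore contribute no more than about 0.1. A candidate that did not bind should read near that value, well below 0.6.

Crude supernatants could contribute background that heating removes, but this would need to survive washing and add about 0.5 to explain the candidate. That is unlikely with tag-directed detection, and an irrelevant tagged supernatant would confirm it.

Matching by anti-tag assay reasonably controls input, although tag accessibility, oligomerisation and dissociation during washes still affect signal. These prevent conversion to an affinity but leave a useful screening rank.

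The figure to report is (0.6 − 0.1)/(1.1 − 0.1) = 0.50, or about 50% of the known binder's background-corrected signal at matched tag input. It should use same-plate readings within the linear range of colour development, with the triplicate spread, and should not be described as half the affinity.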